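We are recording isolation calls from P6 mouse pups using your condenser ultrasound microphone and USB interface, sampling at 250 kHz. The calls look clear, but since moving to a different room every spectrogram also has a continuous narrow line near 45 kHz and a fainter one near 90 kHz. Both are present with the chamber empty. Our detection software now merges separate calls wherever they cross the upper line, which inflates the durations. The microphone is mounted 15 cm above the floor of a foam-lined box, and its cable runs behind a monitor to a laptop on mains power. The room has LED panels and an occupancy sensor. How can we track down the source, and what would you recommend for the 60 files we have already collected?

My best bet is the occupancy sensor, since ultrasonic models emit a continuous tone in this range, and 90 kHz would be its second harmonic. Next come the LED drivers, then the monitor or laptop power supply.

Watch the live spectrogram with the chamber empty and cover the microphone without touching its membrane. If the lines weaken, the sound is airborne, so point the microphone around the room to find it. Ask facilities to disable the sensor or fit an infrared-only one, as it may keep emitting with the lights off. If the lines don't weaken, suspect electrical pickup. Run the laptop on battery, unplug the monitor, reroute the cable and switch off the panels, one at a time. Failing that, change rooms.

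Your 60 files are very likely usable. Keep the originals and apply narrow notch filters at both measured frequencies, roughly 1 to 2 kHz wide, checking first for drift. Calls crossing a notch may be split, so let the detector bridge gaps of a few milliseconds. If that works poorly, try subtracting an empty-chamber noise spectrum. Validate counts and durations against a few hand-scored files, and process any files you compare identically.

If the tone is airborne, record room as a factor, because the dams can hear it even though P6 pups can't yet.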